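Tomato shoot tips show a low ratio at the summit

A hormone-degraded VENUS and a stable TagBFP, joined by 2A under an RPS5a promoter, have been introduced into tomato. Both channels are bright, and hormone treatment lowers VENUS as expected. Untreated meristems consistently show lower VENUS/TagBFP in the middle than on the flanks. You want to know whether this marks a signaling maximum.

The reporter itself may contribute. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP dips centrally without any degron, and a working hormone response does not exclude this. That evidence does not cover tomato, so measure your own baseline.

Image a matched nondegradable tomato line identically, scoring one cell layer. Calculate each plant's center/periphery ratio, then divide the sensor line's mean by the control's. Accept elevated central signaling only if bootstrapping plants from both lines puts this quotient clearly below one. Until then, call it a ratio minimum.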